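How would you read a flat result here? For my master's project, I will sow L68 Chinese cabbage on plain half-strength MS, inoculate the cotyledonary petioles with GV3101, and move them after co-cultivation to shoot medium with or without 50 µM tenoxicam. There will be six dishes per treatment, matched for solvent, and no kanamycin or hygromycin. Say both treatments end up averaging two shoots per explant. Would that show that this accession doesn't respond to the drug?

Your seedlings grow on plain medium, so they go untreated at the one stage where tenoxicam is known to help this accession. A tie would show only that it does nothing in shoot medium, which is expected. Moving it to co-cultivation won't help either. Give that same 50 µM during germination, though, and inoculated L68 makes around 40% more shoots. It might quieten defences ahead of infection, or the drug or its solvent might simply produce explants that regenerate better.

Redo the layout so that seed spends 4–5 days on either tenoxicam or solvent, and keep the drug out of all later dishes. Give half of each lot bacteria and half a mock inoculation, then co-cultivate them alike. Hold NAA at 0.5 mg/L through co-cultivation and induction, with 4 mg/L 6-BA, as that suits inoculated L68. You should regain some of the lost shoots, though not all.

Tally total and transgenic shoots by explant after 25–30 days on shoot medium. Transgenics run at about 2%, so pour more than six dishes, and recommend the drug if it gives more independent ones than solvent does.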